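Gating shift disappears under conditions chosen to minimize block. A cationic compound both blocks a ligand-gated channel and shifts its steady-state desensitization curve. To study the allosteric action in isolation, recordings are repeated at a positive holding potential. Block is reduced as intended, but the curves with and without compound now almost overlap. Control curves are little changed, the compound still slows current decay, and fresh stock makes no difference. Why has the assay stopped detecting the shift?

Most likely, the voltage change removed the binding that caused the shift. A cation bound within the membrane field can both block and alter desensitization, perhaps by obstructing it like a foot in a door, so driving it out with depolarization removes both effects. This is possible even if few channels open during conditioning, since some blockers also bind closed channels. The slowed decay could reflect a second, voltage-insensitive site, or residual pore binding that delays closure.

Alternatively, the original shift was only apparent. If block builds up during conditioning in proportion to channel opening and carries into the test pulse, it resembles extra desensitization. Less likely, slower kinetics mean that conditioning no longer reaches equilibrium, which you can check by making it three to five times longer.

Measure block, midpoint shift and decay at about -80, -40 and +40 mV, with matched solutions and controls and each curve normalized to its own maximum. Then raise the concentration at +40 mV until block matches that at negative voltage. If the shift tracks block throughout while slowing does not, that favours a shared site for the first two and a separate action on decay.

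To test for carryover, condition at negative voltage and jump positive just before the test pulse. A surviving shift supports a real gating change, provided unblock is much faster than recovery from desensitization and the compound isn't trapped. If those rates overlap, try a pore mutation that weakens block. Check its drug-free curve first, since a mutation can abolish the shift by disrupting gating rather than binding. Meanwhile, keep measuring the shift at negative voltage, because decay may report a separate action and cannot stand in for it.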